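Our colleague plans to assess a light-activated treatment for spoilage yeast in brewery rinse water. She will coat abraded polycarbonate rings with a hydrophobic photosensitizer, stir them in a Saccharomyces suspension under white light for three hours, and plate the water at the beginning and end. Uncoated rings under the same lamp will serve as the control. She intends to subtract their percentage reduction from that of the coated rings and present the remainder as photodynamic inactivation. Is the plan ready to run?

The plan needs dark runs of both kinds of ring, above all the coated ones. As written, it assumes that the yeast count would fall equally with either surface if the sensitizer were never excited.

Coating a support can break that assumption. With bare roughened acrylic, E. coli in buffer declines by roughly half within a couple of hours, whether lit or not. With a ZnF16Pc coating, there is almost no decline in darkness. Subtracting the bare control in that system discards about 0.3 log, or around 50 percentage points, of a real effect. Yeast on polycarbonate is another pairing, and its coated dark loss might turn out smaller than the bare one, larger, or the same. Her two lit runs cannot tell her which.

I recommend the following procedure.

1. Prepare coated lit, coated dark, uncoated lit and uncoated dark vessels, with at least three of each. Match the ring area, stirring, temperature and starting suspension.
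2. Plate the water at time zero and after the full three hours. Calculate log10(initial count/final count) for each vessel and average by condition. Logs are the right scale for subtraction, because surviving fractions multiply.
3. Compare the two dark means. If they agree within replicate scatter, she can subtract the uncoated lit log reduction from the coated lit one.
4. If they differ, subtract the coated dark mean from the coated lit mean, and leave the uncoated dark loss as a separate entry in the report.
5. When using step 4, also deduct any amount by which the uncoated lit loss exceeds the uncoated dark loss. That amount is due to the lamp alone.

Should the coated dark loss be negligible and the lamp harmless by itself, she could reasonably quote the coated lit reduction as it stands, with the controls beside it. A large loss with uncoated rings would not by itself discredit that figure.

I would approve the experiment once both dark conditions are added.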